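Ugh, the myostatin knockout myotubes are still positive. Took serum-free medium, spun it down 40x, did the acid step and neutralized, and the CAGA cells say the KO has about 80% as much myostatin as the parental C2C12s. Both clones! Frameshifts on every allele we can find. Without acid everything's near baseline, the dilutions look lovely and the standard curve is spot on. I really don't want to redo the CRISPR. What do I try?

Your knockouts are probably fine, and you're most likely measuring TGF-beta. C2C12s secrete it in latent form, acid activates it, and CAGA cells are more sensitive to it than to myostatin, so it would pass all your checks. GDF11 is a distant second, and activins fit poorly because they wouldn't need acid.

Preincubate activated parental and KO samples, diluted to mid-curve, for 30 to 60 minutes with the following:

- Use the pan-TGF-beta antibody 1D11 at 10 to 20 µg/mL, alongside an isotype control. I expect the KO signal to collapse.
- Try 100 nM GASP1, which selectively blocks myostatin and GDF11. Follistatin at about 0.5 to 1 µg/mL is a fallback that spares TGF-beta but also blocks activins.
- Combine antibody and antagonist, which should bring everything to baseline.

Include recombinant TGF-beta1 and myostatin to show that each blocker works, plus identically processed unconditioned medium to catch pH artifacts. Skip SB431542, since it blocks signaling from all of these ligands.

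Count only the activity GASP1 removes, converting readings to myostatin equivalents before subtracting. Confirm without acid on reporter cells transfected a day earlier with TLL2, a protease that activates latent myostatin.

If 1D11 removes the signal, keep it in the assay and the standards from now on. The parental signal may nearly vanish too, because C2C12s make little myostatin, so don't read anything into that 20% difference.

If GASP1-sensitive activity survives in the KO, consider GDF11 or a missed allele. Targeted mass spectrometry on the concentrates can separate those, whereas many antibodies recognize both mature proteins. I'd only revisit the CRISPR if myostatin-specific peptides turn up.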